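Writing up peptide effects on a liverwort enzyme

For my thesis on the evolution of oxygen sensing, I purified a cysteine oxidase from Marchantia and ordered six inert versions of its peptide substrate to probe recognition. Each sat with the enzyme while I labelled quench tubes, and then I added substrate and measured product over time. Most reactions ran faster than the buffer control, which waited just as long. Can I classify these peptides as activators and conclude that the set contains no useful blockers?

You can't conclude either yet, because the time spent labelling tubes may have determined your answer. Arabidopsis PCO4 can become several times faster after sitting with an inert substrate lookalike, including one that slows it when supplied along with substrate. The idea is that binding switches the protein into a livelier state that remains once substrate takes over. Your buffer control shared the wait but missed the binding.

That explanation isn't proven, and your enzyme may differ from PCO4. You can find out by repeating the assay with lookalike and substrate added in a single shot.

First, make a 2× enzyme stock with iron and ascorbate and a 2× substrate stock with TCEP. Aim for reactions at pH 8 containing 0.1 µM oxidase, 20 µM substrate, 200 µM lookalike, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP.

Next, set out two racks. In rack one, the lookalike goes into the substrate stock. In rack two, it goes into the enzyme stock. Both need a vehicle control and an unrelated peptide. Time a six-minute hold at 25 °C, mix the stocks 1:1, and quench portions with formic acid at 0, 30, 60, 90, 120 and 300 seconds. Also assay enzyme straight after dilution.

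Then fit only the straight part of each curve, which will be shorter in fast reactions. Divide each slope by the vehicle slope from the same rack.

Rack one decides what you call a blocker. Look for ratios under one by more than control noise, and verify them across concentrations with the same mixing order. A peptide with no net effect might still bind.

Report rack two separately. Lower ratios there hint at slow inhibition, whereas higher ones, beyond what the unrelated peptide does, hint at priming. If the absolute rates only match freshly diluted enzyme, your peptides may simply be keeping it from losing activity.

Should both racks agree, your original order was fine.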